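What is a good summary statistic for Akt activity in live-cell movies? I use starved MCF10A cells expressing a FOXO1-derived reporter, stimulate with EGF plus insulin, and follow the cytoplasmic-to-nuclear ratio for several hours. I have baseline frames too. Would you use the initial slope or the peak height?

The sudden stimulation of starved cells is what matters here. For about an hour afterward, some reporter export is independent of Akt, which contaminates both of your proposed statistics. Even fully inhibited cells show a temporary rise before dropping low.

Use a late median minus the baseline median instead. To place the window, pretreat separate wells with vehicle, MK2206 or ipatasertib. Divide each drug's median change by the vehicle's, frame by frame, and start where both quotients settle near zero. Lacking those controls, start at 90 minutes. For earlier activity, blot for phospho-PRAS40.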